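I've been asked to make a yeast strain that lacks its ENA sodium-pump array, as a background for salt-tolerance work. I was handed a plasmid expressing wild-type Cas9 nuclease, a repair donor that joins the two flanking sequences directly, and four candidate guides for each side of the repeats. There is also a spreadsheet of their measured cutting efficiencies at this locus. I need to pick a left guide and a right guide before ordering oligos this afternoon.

Most people would start with the best cutter on each side, and I should check whether anything argues against that. I would hesitate if I were nicking both flanks with Cas9-D10A to gain repeats. In that setting, broken forks have to restart out of register, and two strong nicks can work poorly together. I would then measure the guides in place and give a strong one a moderate or weak partner.

But my plasmid encodes the full nuclease, and my donor closes the gap once the array is gone. Nothing here depends on forks adding repeats. Efficient cutting at both ends is just what I want, and a weaker guide would offer me no benefit.

So I'll order the top guide for each flank, after checking that both targets are unique and absent from the donor, so the repaired chromosome won't be cut again. I'll transform the guides and donor together, screen colonies by PCR across the new junction, and sequence it. A second PCR for an internal ENA sequence will tell me whether any copy remains.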